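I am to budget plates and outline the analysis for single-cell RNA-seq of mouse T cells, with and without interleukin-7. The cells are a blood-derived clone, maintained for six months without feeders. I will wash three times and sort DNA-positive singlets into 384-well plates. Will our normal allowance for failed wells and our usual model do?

I am treating each event as an individual, and an unresolved companion would add its contents unnoticed. Silica nanoparticles do this under the microscope, where several can share one spot. With fresh mouse blood, anucleate red cells probably slip through beside leukocytes, and about 40% of passing wells can carry globin despite repeated lysis and washing. There I would score globin and fit it as a covariate.

But that requires red cells in the tube. They cannot divide, a T-cell clone cannot make them, and none will remain after cloning and six months of passage. I will budget the normal number of plates and use our usual model.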